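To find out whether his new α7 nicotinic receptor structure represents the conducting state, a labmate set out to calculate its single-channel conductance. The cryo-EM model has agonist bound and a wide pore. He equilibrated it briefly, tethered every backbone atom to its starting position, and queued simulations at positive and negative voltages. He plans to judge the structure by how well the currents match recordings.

A mismatch could mislead him. Even with a wide pore, the extracellular side entrances may be pinched, and tethering keeps them so. That can cut inward current severalfold and create false rectification. He should first simulate for about 1 µs with no voltage or backbone tethers, keeping the agonist weakly held. Once the entrance widths settle, he should choose at least two frames whose pores remain open and hydrated, restrain each backbone to its frame, and apply voltage. Improvement may be partial, so both directions need checking against recordings.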